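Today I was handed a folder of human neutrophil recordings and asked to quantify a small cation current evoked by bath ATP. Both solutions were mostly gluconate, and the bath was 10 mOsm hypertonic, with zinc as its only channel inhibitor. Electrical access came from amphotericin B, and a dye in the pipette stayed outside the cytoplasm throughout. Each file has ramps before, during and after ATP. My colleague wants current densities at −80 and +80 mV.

My first thought is whether these needed NPPB. After a patch is ruptured, dialysis activates neutrophil anion channels even in a hypertonic bath, and gluconate carries enough current through them to inflate a small outward signal.

But these were amphotericin perforated patches, and the excluded dye shows that they never ruptured. Without that dialysis, the anion current stays essentially absent, so I have no reason to request a blocker. I'll correct junction potentials, subtract each baseline ramp from its ATP ramp, divide by cell capacitance and report both densities as requested.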